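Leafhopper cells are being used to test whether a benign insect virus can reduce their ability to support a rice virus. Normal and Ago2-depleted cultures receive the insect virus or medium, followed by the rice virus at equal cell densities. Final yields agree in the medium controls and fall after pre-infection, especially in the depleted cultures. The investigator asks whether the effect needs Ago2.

Yield equals functioning cells times yield per cell. If pre-infection leaves a fraction v functioning, each producing a fraction r of normal, then

log10(control yield / pre-infected yield) = −log10(v) − log10(r).

Only r represents exclusion, but without Ago2 a benign virus may collapse v. Neither starting counts nor medium controls measure this, so a large drop is compatible with no exclusion.

Measure harvest-day viability as 100 × first-virus-only MTT signal / mock signal for each culture type. MTT only approximates v, so do not divide it out. Unless health is comparable, Ago2's necessity remains unknown.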